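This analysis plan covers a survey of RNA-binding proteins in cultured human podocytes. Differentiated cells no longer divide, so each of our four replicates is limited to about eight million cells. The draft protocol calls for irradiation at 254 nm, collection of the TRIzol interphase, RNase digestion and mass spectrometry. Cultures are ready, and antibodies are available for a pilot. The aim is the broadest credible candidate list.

Discovery samples will instead receive 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. UV recovers much less protein, probably because it links few of the bound molecules, and our input cannot absorb that loss. Because supporting evidence comes from a few markers in HEK293T cells, we will first blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations. We will proceed if hnRNP C recovery requires RNase and histone H3 and actin are excluded. Formaldehyde can capture indirect partners, so claims of direct binding will require UV confirmation.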